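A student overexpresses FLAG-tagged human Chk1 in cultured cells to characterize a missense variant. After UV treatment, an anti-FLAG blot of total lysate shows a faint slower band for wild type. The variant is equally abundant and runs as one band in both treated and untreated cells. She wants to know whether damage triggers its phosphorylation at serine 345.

**1. Does the wild-type shift justify calling the variant unphosphorylated?**

No. It establishes that a wild-type response is visible. When so little protein shifts, a partial reduction can hide the band while phosphorylation persists.

**2. What should she do next?**

She should lyse treated and untreated cells carrying the variant, wild type, S345A or empty vector in cold buffer with phosphatase and protease inhibitors. She should then immunoprecipitate with mouse anti-FLAG and split each washed, eluted sample between blots for human phospho-S345 and rabbit anti-FLAG. The fission yeast procedure uses about 10 mg of protein. Its support is limited even in yeast, so she should check depletion and dilute her wild-type sample to see how weak a signal she can detect.

**3. How should she interpret the outcome?**

A reproducible UV-induced phospho-band is positive, even if weak. An absent band supports "no detectable S345 phosphorylation" provided that recovery matches wild type, wild type responds and the negative controls are blank. Otherwise the question stays open. Neither outcome addresses other sites.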